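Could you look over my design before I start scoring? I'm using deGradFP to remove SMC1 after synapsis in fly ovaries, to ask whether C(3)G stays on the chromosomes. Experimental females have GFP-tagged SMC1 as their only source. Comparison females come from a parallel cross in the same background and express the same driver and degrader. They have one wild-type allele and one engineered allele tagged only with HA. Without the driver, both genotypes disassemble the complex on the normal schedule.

Go ahead with your comparison females as the negative control, because none of their SMC1 is a target for the degrader. Its nanobody recognizes GFP and close relatives, and it does not bind HA.

An induced tagged/+ female is a poor baseline when her tagged subunits enter the structure and are then destroyed. She can show a partial phenotype even though a single gene copy ordinarily suffices. Labs have had mixed results on this, so if you later add GFP-tagged/+ females, check them with and without the driver. Your HA/+ females keep all their cohesin, and they also account for general effects of expressing the degrader.

Confirm that the complex forms normally in both groups and that GFP subsequently disappears in the experimental ovaries. Code the slides, then assign stages from egg chamber size in equatorial sections. For roughly 30 ovarioles per genotype, note the stage at which C(3)G turns nucleoplasmic, allowing for persistent centromeric dots. Compare the groups with a Mann-Whitney test and report the difference in stages.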